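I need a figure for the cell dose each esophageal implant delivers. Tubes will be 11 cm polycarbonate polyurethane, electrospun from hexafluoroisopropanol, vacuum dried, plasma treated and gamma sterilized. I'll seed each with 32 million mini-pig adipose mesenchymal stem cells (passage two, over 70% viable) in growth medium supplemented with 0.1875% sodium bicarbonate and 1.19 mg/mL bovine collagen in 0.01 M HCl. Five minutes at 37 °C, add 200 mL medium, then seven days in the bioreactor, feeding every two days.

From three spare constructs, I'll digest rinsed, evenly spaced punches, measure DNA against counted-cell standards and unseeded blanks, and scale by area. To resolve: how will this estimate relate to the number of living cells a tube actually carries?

DNA measures cells whether or not they are alive, so the estimate would overstate the dose if the scaffold held many dead ones at day seven. Is anything here likely to cause that? Hexafluoroisopropanol is toxic but volatile, and traces left after vacuum drying are diluted into 200 mL of regularly changed medium. The 10 mM acid is outweighed by roughly 22 mM added bicarbonate, and plasma-treated polyurethane with collagen is a good surface for these cells. Up to 30% of the inoculum is dead at the start, but dead cells attach poorly and break down, and a week of feeding followed by rinsing removes most of their DNA. Any losses at seeding would therefore show up as a lower count.

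The DNA figure should be a reasonable estimate of the living cells on each tube, with at most a small upward bias from recently dead ones, probably less than the variation between punches. I'll report the mean and spread of the three constructs as attached cells per implant, estimated from DNA.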